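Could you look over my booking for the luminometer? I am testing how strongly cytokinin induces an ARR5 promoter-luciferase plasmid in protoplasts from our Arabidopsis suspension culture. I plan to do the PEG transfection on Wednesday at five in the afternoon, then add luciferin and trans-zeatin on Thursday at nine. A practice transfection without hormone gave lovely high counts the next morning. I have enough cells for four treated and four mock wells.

Move the transfection to Thursday morning and measure that same day. Finish washing at 09:00, add 200 µM D-luciferin at 15:00, and read every 5 minutes. At 16:00, add 1 µM trans-zeatin or mock and keep reading into the evening. Compare the areas under the treated and mock curves.

Your high morning counts are background. Luciferase accumulates overnight without hormone and probably swamps the new signal, hiding most of the induction even though native genes still respond. Dividing by baseline will not recover it. Six hours comes from one culture, so check neighboring rest times in yours.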